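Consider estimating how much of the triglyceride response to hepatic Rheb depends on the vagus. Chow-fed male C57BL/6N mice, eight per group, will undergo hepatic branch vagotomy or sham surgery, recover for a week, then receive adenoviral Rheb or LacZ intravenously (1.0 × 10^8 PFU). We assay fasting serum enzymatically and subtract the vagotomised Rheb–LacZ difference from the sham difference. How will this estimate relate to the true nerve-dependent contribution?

The sham difference measures the whole Rheb response, while the vagotomised difference measures what survives without the branch. Any baseline shift from surgery cancels within each pair.

If vagotomy reduced vector uptake or expression, we would mistake a weaker stimulus for a lost nerve signal and overestimate the contribution. But adenovirus reaches hepatocytes through the blood and sinusoidal fenestrae, and its entry and expression need no vagal input. Cutting the branch leaves hepatic perfusion essentially intact, and the mice have a week to recover, so Rheb expression should be comparable.

The subtraction should therefore match the true contribution of the hepatic vagal branch, within sampling error.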